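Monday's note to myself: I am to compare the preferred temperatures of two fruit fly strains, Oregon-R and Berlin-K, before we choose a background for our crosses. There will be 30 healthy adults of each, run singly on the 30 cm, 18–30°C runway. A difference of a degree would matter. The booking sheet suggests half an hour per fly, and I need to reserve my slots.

Half-hour trials would fill whole days. Canton-S flies choose warmer places as the day passes, and if my strains do too, that would blur the comparison. I'll alternate strains from 2 to 4 pm only.

For single Canton-S on this length of runway, three minutes gives about the same average as 10–20. I'll try that first, confirming it by reading about 12 flies per strain at 3, 10 and 20 minutes from varied release points. Drift means waiting longer, and wandering means averaging readings. If individual readings and the strain gap barely move relative to a degree, I'll book three-minute trials.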